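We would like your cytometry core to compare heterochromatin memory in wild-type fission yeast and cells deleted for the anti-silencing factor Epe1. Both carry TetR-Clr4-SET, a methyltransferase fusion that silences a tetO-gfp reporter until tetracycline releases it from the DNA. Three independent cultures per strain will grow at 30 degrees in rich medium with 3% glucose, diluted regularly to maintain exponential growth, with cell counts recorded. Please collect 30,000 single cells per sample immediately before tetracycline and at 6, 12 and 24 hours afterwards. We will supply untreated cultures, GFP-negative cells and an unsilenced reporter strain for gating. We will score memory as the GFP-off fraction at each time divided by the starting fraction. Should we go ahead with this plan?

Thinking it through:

Tetracycline has to remove the initiator for any later silence to count as memory, so I first wonder about residual binding. The drug lowers TetR's affinity for its operator by orders of magnitude, but occasional visits will still occur, and Clr4 can propagate the methylation it finds. Could that sustain silencing in cells lacking Epe1? Rare visits might top up a domain, but existing marks are roughly halved at each replication, so the cell's own copying machinery would still have to do most of the work. Both strains carry the same fusion, and a difference between them would still reflect how well they maintain the domain.

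Next, a cell scored as off may already be transcribing, because GFP must accumulate and mature before it crosses the gate. That could inflate apparent memory at six hours. However, with a doubling time of roughly two and a half hours, a stable protein reaches about 80% of its new level in six hours and over 95% in twelve. The later samples are therefore well clear of this lag, and the negative and unsilenced controls show where both populations lie.

Growth could also mislead, since slower cells dilute their marked histones less often. If the mutant doubled every three hours, it would complete eight divisions in a day against nearly ten for wild type. Even eight would leave under half a percent of the original marks without active copying, and the recorded counts allow comparison by generation. Regular dilution also prevents glucose exhaustion from changing the cells' physiology.

Finally, dividing by the starting fraction would magnify noise if few cells began silent. Tethered Clr4 should silence most of them, though, and 30,000 events give a counting error of at most 0.3 percentage points. Untreated cultures will reveal any baseline drift, while the three replicates capture variation between cultures.

I am fairly confident that none of these effects would distort the comparison. Go ahead as planned.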